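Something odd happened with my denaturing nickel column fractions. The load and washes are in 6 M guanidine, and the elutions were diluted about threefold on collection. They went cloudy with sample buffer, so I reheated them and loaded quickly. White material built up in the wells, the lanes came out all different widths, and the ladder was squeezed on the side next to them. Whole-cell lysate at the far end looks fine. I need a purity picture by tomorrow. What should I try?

This is almost certainly guanidine precipitating the SDS. A threefold dilution of 6 M still leaves about 2 M, and although heating can clear the precipitate, it returns on cooling. Unequal salt between lanes also distorts the current, which explains the uneven lanes and squeezed ladder while the distant lysate ran normally. Ethanol precipitation should get you a clean gel today.

Go back to the original fractions and mix them well, since protein may have settled out after dilution. Add 450 µL cold absolute ethanol to 50 µL of each, including the load and washes. Leave at −20 °C for an hour, then spin cold at about 15,000 g for 15 minutes. Wash with 500 µL cold 90% ethanol, spin again and remove every drop, because that's where the remaining guanidine is. Wash the 6 M samples twice. Mark the outward side of each tube, as the pellets may be invisible.

Air-dry for about five minutes, dissolve in 25 µL of 1× sample buffer and heat at 95 °C for five minutes. Let one cool before loading anything. If it stays clear, go ahead, and if it clouds, there is probably still guanidine present, so wash a fresh aliquot more thoroughly. For a pellet that won't dissolve, use sample buffer with 8 M urea at 37 °C.

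Run a fresh gel with about 2 and 10 µg of the peak elution, so you can see both a sharp main band and minor contaminants. Put 1× sample buffer in the empty wells.

Concentrated fractions can also run without cleanup, though faint contaminants might be missed. Match everything to about 3 M guanidine by diluting the load and washes 1:1 with water and adding 0.2 volumes of 8 M to the elutions. Boil four parts with one part 5× Laemmli buffer and load promptly, away from the ladder. Run at 80 V until precipitate forms and the dye enters the stacking gel, then switch off, flush the wells, replace the running buffer and continue.

If recovery from ethanol is poor, dilute another aliquot to below 0.5 M guanidine, add TCA to 10% and leave it on ice for 30 minutes. Spin, wash twice with cold acetone and dissolve as above. If that turns the dye yellow, add 1 M Tris base a microliter at a time until it's blue.

Next time, switch the column to 8 M urea for the final washes and elution, and you can load those fractions directly without boiling.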